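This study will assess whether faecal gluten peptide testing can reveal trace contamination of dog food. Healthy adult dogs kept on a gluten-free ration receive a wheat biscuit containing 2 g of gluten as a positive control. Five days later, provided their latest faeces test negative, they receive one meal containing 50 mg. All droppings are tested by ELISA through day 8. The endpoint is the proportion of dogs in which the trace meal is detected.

Positives after the trace meal will be classed as indeterminate. In people, gram doses can reappear in stool after negative days, a week or more later, at levels resembling a fresh trace, so a negative sample cannot exclude the biscuit. Because canine timing is uncertain, we will add biscuit-only dogs under identical sampling and eligibility rules. With their positive fraction c and the trace-fed fraction q over days 5.5–8, we will estimate detection as (q − c)/(1 − c), assuming independence. Without those controls, this schedule cannot isolate the trace meal.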